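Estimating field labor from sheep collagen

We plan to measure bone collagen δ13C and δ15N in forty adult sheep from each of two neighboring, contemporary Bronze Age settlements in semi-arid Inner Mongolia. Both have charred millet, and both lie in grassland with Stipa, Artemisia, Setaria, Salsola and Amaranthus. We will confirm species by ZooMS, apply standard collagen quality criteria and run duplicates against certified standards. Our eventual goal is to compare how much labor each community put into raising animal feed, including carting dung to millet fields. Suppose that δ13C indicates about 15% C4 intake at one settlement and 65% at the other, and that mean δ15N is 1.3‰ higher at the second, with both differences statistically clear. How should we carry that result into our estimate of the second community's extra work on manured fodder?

Your plant list matters more here than the size of either difference. Setaria and Amaranthus are C4 plants, as are most Salsola, and collagen records their carbon much as it records millet's. A flock grazing saline flats or weedy ground around a settlement could plausibly reach a high C4 intake without anyone growing feed for it. Charred millet shows that the crop was available at both places, but not that sheep ate it.

The nitrogen looks like independent support for manuring, but it may have the same cause. Collagen δ15N follows the plants eaten, and those tend to be enriched wherever soil loses light nitrogen, including dry saline patches, old pens and watering places. These are also places where Salsola and Amaranthus thrive. Sheep feeding there could show both higher δ13C and an extra 1.3‰, having deposited the dung themselves. Even a true manured millet signal could come from grazing stubble in fields tended for human food, at little extra cost in labor.

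Several other explanations can reasonably be set aside. ZooMS deals with misidentified goats, using adults largely removes the nursing signal, and your quality criteria and standards make degradation or instrument drift unlikely. Neighboring, contemporary settlements should share a climate, though they need not share soils or pastures. I would therefore trust that the flocks ate differently. More sheep would only sharpen that contrast, without identifying its source.

The error could also run the other way. If the first community cut and stored Stipa hay, that considerable effort would look just like grazing on C3 steppe. The flock with 15% C4 intake could have been the more laborious one to feed.

I would not convert this result into extra work on manured fodder, and I am confident these two measurements cannot fix even the direction of the labor difference. Report substantially greater C4 intake and modestly higher δ15N at the second settlement, with manured millet and different grazing grounds both left open. Make any labor estimate conditional on separate evidence of feeding, ideally millet chaff and stem remains in pen dung, together with evidence that manure was carried to fields.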